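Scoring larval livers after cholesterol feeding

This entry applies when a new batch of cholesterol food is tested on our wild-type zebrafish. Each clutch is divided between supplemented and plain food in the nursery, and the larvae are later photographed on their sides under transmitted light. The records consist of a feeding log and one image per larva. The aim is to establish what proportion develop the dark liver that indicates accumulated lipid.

1. Feed 4% cholesterol by weight twice daily from day 6 to day 13. Prepare control food identically without the supplement, so that only cholesterol differs.
2. After the last meal, move both groups to clean water and **withhold all food for 48 hours**. This step matters most, because opacity builds over both days. Scoring immediately or the next morning can miss a quarter to a third of affected larvae.
3. Anesthetize and photograph on day 15 with constant illumination, exposure and white balance, so that images are comparable.
4. Score by eye, then calculate mean liver gray value divided by mean adjacent muscle gray value. Darker livers give smaller numbers, providing a check on your judgment.
5. Confirm that fasted controls are clear, and stain a subset with Oil Red O. Starvation can cause steatosis, and darkness alone does not prove lipid.
6. For each new stock, image individually housed larvae at 0, 24 and 48 hours and choose the best separation between diets. The recommended interval comes from sparse data and should not be assumed to work in adults.
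7. Record the result as fasting-associated steatosis with the fast's duration, because the count depends on it.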